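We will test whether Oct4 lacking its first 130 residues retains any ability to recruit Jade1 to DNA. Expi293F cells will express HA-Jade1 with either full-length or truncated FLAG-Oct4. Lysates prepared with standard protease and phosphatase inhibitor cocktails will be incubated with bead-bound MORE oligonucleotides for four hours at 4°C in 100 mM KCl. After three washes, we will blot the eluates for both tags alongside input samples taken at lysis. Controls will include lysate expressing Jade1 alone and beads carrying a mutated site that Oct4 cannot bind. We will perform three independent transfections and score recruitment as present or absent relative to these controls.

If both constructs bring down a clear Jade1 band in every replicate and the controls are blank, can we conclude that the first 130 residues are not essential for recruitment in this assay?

The claim is that recruitment can occur without the first 130 residues, so it rests on a positive result with the truncated protein. That makes many of the usual worries about pulldowns harmless. Poor expression, misfolding or loss of a weak complex during washing would tend to remove the Jade1 band, and none would explain its appearance in three independent transfections.

The more serious possibility is that Jade1 reaches the beads without help from the construct. It could stick to the matrix, bind DNA through its chromatin partners, or be recruited by endogenous Oct1, which also recognizes MORE sites. However, each of these routes should give a band with lysate expressing Jade1 alone. Aggregates of Oct4 and Jade1 might settle with the beads in the mild salt used here, but they should also appear with the mutated site. Blank results in both controls therefore argue strongly that recovery depends on the introduced Oct4 and on its recognition of the DNA.

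I also considered whether intact Oct4 could supply the missing region, since MORE sites accommodate dimers. The two constructs are expressed separately, and these cells are not expected to contain meaningful amounts of endogenous Oct4, so such rescue is very unlikely. Proteolysis during the four hours would not be visible in inputs taken at lysis, but the incubation is cold, inhibitors are present, and the eluates are blotted for both tags. In any case, further cleavage could not restore residues that were never encoded.

Another protein in the lysate might bridge Oct4 and Jade1, and the deletion might weaken recruitment considerably while leaving a clear band. These possibilities would matter for a claim of direct binding or unchanged affinity. The proposal makes neither claim, and scoring recruitment as present or absent suits the question it asks.

I am confident that the stated outcome would support the conclusion that the first 130 residues are not essential for Jade1 recruitment in this assay. The experiment should go ahead as designed.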